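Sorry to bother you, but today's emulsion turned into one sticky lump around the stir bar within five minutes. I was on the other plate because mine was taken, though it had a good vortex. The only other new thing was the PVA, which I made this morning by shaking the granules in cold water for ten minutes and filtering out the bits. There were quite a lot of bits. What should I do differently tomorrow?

Dissolve the PVA with heat tomorrow. Very little dissolves in ten minutes in cold water, so the bits you filtered out were most of your stabiliser, and the droplets had almost nothing to stop them merging. With a good vortex, the plate is unlikely to be the problem.

Discard today's solution. Sprinkle the weighed granules into stirred room-temperature water at your usual concentration (1 g per 100 mL for 1%), cover loosely and heat to 85 to 90 °C. Keep stirring for 30 to 60 minutes, or until you can see no transparent gel specks against the light. Let it cool, then top up the evaporated water. If you filter it, practically nothing should be left behind.

Make it today if you can, because it must be at room temperature before you add the polymer solution, especially with dichloromethane, which boils at about 40 °C. Check that the PVA is your usual grade, too, as fully hydrolysed grades dissolve less easily and stabilise less well than the common 87 to 89% type.

Try a blank before committing any drug, and look for separate, round droplets under the microscope after five minutes. If it still clumps, borrow some PVA solution that is known to work and try again on your usual plate.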